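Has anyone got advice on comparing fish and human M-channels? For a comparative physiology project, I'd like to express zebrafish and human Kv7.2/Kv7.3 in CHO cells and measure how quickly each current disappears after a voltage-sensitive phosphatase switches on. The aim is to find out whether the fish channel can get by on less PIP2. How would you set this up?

Those traces arise as the phosphatase consumes PIP2, lipid leaves the channel, and the channel closes. Several steps contribute to the timing, so a slow fall needn't mean a modest lipid requirement. In CHO cells, channels carrying Kv7.2 A337T or A337G fall slowly and still need more PIP2 than wild type. Sluggish lipid exchange might explain that, but it's a guess, and the pattern can't be assumed for fish channels.

To find out, compare absolute current densities at +40 mV for both species, with and without PIP5K to increase PIP2 synthesis. The human current should grow. Then deplete at +100 mV for 10 seconds and allow 30 seconds of recovery at −20 mV, treating the two rates as distinct results.

A slow fish channel with ample current and little gain fits your idea. If its current stays small, examine surface delivery and conduction. If it starts small and reaches the human level with PIP5K, describe it as needing more PIP2 but reacting more slowly, and don't say which species binds more tightly.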